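Add together the recorded glow of pure dyes, and you have an artificial mixture on which to train a neural network. It can score superbly on further artificial mixtures yet misjudge real ones, probably by trusting tiny colour differences that real mixtures don't reproduce. Training and testing share an assumption, so extra tests cannot expose it.

Exercise.

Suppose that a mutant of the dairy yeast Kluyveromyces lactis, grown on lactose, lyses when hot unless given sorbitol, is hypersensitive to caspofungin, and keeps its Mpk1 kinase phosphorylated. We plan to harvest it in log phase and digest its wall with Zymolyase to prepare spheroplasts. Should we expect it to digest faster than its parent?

Solution. The three observations resemble those repeated artificial tests, since each indicates weakness only on the same assumption, that internal pressure is normal. If that is false, they mislead together.

In Saccharomyces cerevisiae, trapped glycerol raises turgor and produces all three phenotypes, while the cell apparently reinforces its wall and digests more slowly. In K. lactis this is only a suspicion, but it means that either result is possible, and that predicting fragility could get the wall's condition backwards.

Before calling this a wall biogenesis mutant, follow A600 during Zymolyase digestion in water, with parental and no-enzyme controls. Remodelled defective walls can also resist digestion, so measure intracellular glycerol and disable glycerol synthesis, checking which GPD genes this species carries. If pressure is responsible, you should find slow lysis, high glycerol and relief of the phenotypes.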